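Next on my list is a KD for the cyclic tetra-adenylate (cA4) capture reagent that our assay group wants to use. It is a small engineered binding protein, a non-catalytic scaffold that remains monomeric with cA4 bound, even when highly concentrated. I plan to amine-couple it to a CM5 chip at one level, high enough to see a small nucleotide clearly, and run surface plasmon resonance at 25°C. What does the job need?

The response rises as cA4 collects on the immobilised protein and falls as it washes away. A 1:1 fit turns those changes into on and off rates, and their ratio gives the KD as long as the molecule that leaves is the one that arrived.

I know that assumption fails for the nuclease CalpL from Sulfurihydrogenibium. When it is densely amine-coupled, adjacent molecules assemble around cA4 and cleave it. The released pieces look like dissociation, and binding seems about 50-fold weaker. A protein like that calls for progressively sparser surfaces and a non-cleavable analogue.

My ligand and chip are the same, but my protein is a non-catalytic monomer. It has no oligomer to form and no nuclease activity to switch on, so the falling signal represents intact cA4 coming off independent sites.

The ordinary experiment will do. I will prepare the single surface, block it with ethanolamine, run a cA4 concentration series, double-reference, and send the assay group the KD from the 1:1 fit.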